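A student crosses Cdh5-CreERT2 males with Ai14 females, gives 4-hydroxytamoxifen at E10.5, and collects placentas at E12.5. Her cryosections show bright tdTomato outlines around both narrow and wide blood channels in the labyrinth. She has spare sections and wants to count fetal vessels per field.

**Which step matters most?** Co-stain for MCT1 and MCT4, and resolve both syncytiotrophoblast layers by confocal microscopy. MCT4 alone makes trophoblast seem unlabeled.

**Where should tdTomato appear?** Expect it in sinusoidal trophoblast giant cells and MCT1-positive SynT-I, besides most fetal endothelium and about 70% of hematopoietic progenitors. MCT4-positive SynT-II stays unlabeled. Evidence is limited, so she should confirm this in her sections.

**Can she count every red outline?** No. Labeled trophoblast borders maternal blood spaces, which would inflate her total. She should count vessels identified by Endomucin or CD34.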